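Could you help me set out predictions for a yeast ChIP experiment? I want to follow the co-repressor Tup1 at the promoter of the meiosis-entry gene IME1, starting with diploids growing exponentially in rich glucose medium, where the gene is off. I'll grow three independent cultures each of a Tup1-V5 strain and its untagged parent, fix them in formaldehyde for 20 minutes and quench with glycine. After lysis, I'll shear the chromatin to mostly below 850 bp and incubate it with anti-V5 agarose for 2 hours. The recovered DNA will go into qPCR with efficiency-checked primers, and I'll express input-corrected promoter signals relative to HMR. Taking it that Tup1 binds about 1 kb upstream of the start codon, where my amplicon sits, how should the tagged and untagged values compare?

In rich glucose medium, Tup1 should be on the repressed promoter, so anti-V5 will recover that region preferentially from the tagged strain. Your amplicon sits over the binding site, and fragments below 850 bp give adequate resolution. The untagged parent supplies only bead background, which should be similar at both loci after input correction.

Any Tup1 at HMR would raise your denominator and shrink the ratio. To erase the enrichment, though, it would have to occupy HMR about as strongly as a directly targeted promoter. HMR is silenced mainly by Sir proteins, so that is unlikely, and modest binding would alter the fold value while leaving the comparison intact. Your percent-input values at HMR in the two strains will also show any appreciable contribution.

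Expect the three untagged cultures to give IME1/HMR ratios near 1, and the three Tup1-V5 cultures to be consistently higher, roughly severalfold or more depending on crosslinking and pull-down efficiency.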